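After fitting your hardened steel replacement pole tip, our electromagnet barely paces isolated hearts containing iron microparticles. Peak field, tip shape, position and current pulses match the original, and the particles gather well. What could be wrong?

The likeliest problem is the hardened steel itself, which stays magnetised between pulses. That residual field gathers particles well but keeps them pinned against the wall. Pacing needs the field fully off for most of each cycle, probably so that they can loosen and strike again, so a modest residual pull can nearly abolish capture, even at the same peak field.

Put a Hall probe at the heart's usual position and record through a pulse train with each tip. Look for a higher field between pulses with the replacement. For a quicker check, see whether the tip holds a paper clip with the current off.

The fix is to refit the original, or use a tip of soft iron or low carbon steel, annealed after machining and left unhardened. If capture returns when you swap tips on the same heart without adding particles, that also rules out a poor preparation. If you must use the hardened one for now, a bipolar driver can apply a small reverse current between pulses, adjusted until the field at the heart is close to zero. Demagnetising it once won't last, because the next pulse magnetises it again.

If the field between pulses is already the same, compare rise and fall times, since a slow rise softens the tap and a slow fall shortens the release. Check that the tip seats tightly against the core, but a soft iron replacement is still the best next step.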